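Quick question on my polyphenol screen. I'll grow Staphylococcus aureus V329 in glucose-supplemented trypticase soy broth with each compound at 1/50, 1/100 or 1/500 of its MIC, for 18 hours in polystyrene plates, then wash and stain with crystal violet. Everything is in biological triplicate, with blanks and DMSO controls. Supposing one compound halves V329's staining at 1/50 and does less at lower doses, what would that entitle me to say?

Crystal violet stains the cells and matrix left attached after washing, so it measures adherent biomass. Could half the stain simply mean that you've killed bacteria? Near the MIC I'd worry, but your highest dose is only 2% of the concentration that stops visible growth. Appreciable killing there is very unlikely, and 18 hours in rich broth gives even slightly slowed cultures time to catch up.

So you could say that the compound inhibits V329 biofilm formation on polystyrene dose-dependently, reducing biomass by about 50% relative to DMSO at 1/50 of its MIC. That is a sub-inhibitory antibiofilm effect and a good screening hit, with its mechanism still to be established.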